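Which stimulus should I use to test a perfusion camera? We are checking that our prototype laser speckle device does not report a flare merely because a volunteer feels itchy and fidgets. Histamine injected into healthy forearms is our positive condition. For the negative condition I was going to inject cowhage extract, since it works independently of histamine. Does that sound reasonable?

Your camera would detect a real flare and you would count it as a false alarm. Cowhage causes little flare on spicules, but injection enlarges the area about tenfold, probably by reaching deeper mechano-insensitive C-fibres. Being non-histaminergic does not prevent this.

Instead, inject 50 µL intracutaneously of β-alanine (8.9 mg/mL) or BAM8-22 (0.04 mg/mL) in synthetic interstitial fluid at pH 7.4. Both itch without widespread flare, although BAM8-22 may redden the spot itself. Supporting data are sparse, so first confirm this against vehicle and histamine on an established imager.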